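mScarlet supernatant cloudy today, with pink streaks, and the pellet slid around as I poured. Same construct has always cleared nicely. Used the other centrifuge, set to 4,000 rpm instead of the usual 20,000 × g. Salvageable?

Yes, almost certainly. On most benchtop rotors, 4,000 rpm is only about 1,500 to 3,500 × g, so the pellet was loose and the streaks are probably debris carried over.

1. Keep everything cold, and transfer the supernatant to tubes rated for 20,000 × g.
2. Spin at 20,000 × g for 20 to 30 minutes at 4 °C, checking that the display shows rcf.
3. Pipette off the clear pink liquid promptly, leaving the last bit, and filter at 0.45 µm before any column.

If the usual centrifuge is busy, split it across tubes in a cold microfuge at full speed. If it's still stringy, add about 10 µg/mL DNase I and 5 mM MgCl2, leave it for 15 minutes on ice, and spin again.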